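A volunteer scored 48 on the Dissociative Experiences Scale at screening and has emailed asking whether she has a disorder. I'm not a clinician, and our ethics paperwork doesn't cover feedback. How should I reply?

Reply promptly and kindly, saying that the questionnaire can't diagnose anything and pointing her to someone who can assess her. A score of 48 is above the usual follow-up threshold of 30, but many people scoring that high have no dissociative disorder, so don't tell her either that she has one or that she's fine.

Run the wording past your principal investigator or ethics chair today. I'd write:

"Thank you for asking, and I'm sorry if this has worried you. We use this questionnaire for research, and it can't tell whether someone has a disorder. People report these experiences for many reasons, including stress and poor sleep. I'm not a clinician, so I can't interpret your answers, but if the experiences trouble you or affect daily life, or you'd like a proper answer, please see your doctor or [counselling service]. I can send your responses to take along. If you ever feel unsafe, contact [crisis line] or emergency services. Asking won't affect any payment or credit."

Afterwards:

- Hold off on any dissociation induction until you've checked her eligibility with the investigator.
- Log the exchange and ask whether the committee needs a report.
- If she mentions self-harm or serious distress, involve a clinician that day.
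- Submit an amendment covering feedback, a named clinical contact and a support sheet for everyone screened.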